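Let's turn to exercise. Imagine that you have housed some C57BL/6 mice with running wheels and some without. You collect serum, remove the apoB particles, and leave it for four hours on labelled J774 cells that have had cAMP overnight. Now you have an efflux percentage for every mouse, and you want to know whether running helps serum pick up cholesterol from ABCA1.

Picture that percentage as eleven coins. How many belong to ABCA1? If you trained on human serum, you might guess four. For mice, bet on one, and be ready for zero to two. Other pathways own the rest, so comparing totals mostly compares those pathways.

To find your coin, put the same serum on replicate wells with and without cAMP, take off their respective blanks, and subtract untreated from treated. Compare those differences between runners and sedentary mice. My bet has only narrow evidence behind it, so trust your subtraction if it disagrees.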